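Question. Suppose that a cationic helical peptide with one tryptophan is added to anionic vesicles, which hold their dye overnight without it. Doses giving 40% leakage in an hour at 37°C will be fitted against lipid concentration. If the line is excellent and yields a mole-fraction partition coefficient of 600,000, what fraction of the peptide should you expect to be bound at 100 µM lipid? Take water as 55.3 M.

Model answer. Spontaneous leakage is the obvious concern, but vesicles that stay sealed overnight will last an hour.

More serious is that the coefficient describes where molecules are, while the experiment observes what they accomplish. A model can fit an outcome perfectly while folding intervening processes into its parameters. Here those probably include insertion, translocation and the opening of defects.

Substitution into KL/(W + KL) gives 52% bound, but this is only apparent. Leakage coefficients can run up to about eight times those from tryptophan fluorescence, and a gap that large would mean only 12% bound. Expect less than 52%, then, while recognising that the direction and size have support from a single system.

The real fraction requires a measurement of free peptide. Excite matched dye-free samples at 280 nm, subtract vesicle blanks, and resolve each spectrum into two log-normal bands. Hold the free band's position and width at those of a known solution in buffer, and use their amplitude ratio to obtain the free concentration, F. With total peptide P, the fraction bound is (P − F)/P. Do this at 100 µM lipid and the actual dose, because K can vary non-monotonically with both.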